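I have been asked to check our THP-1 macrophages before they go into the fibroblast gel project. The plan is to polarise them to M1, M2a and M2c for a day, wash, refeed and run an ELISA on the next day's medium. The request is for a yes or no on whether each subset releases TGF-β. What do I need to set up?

I must compare each sample with cell-free medium containing the same serum, because serum supplies TGF-β too. Does the wash matter? It would if I were comparing gel compaction, where a monocytic line's subsets differ with first-day medium but not clearly after washout. Then I would want both collections and agent-only controls. Here I only need to detect TGF-β release, which persists into the second day. Late medium answers that question, so I will wash, collect at 48 hours and run the ELISA as planned.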